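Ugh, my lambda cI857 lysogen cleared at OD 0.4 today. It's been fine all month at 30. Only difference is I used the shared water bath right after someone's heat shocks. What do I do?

The bath was almost certainly still warm and induced your prophage. A few minutes near 42 °C inactivates cI857, and lysis follows within about an hour, even back at 30 °C.

1. Discard the culture, or, if you want phage, add a few drops of chloroform, spin and refrigerate the supernatant.
2. Restart from a 30 °C plate or the freezer stock, since survivors may be cured or mutant.
3. Use a 30 °C incubator, or check the bath with a separate thermometer first, as it cools slowly after resetting.

If it clears again at a verified 30 °C, suspect a contaminating phage or detergent residue. Restreak the stock, pick a colony that grows at 30 °C but not at 42 °C, and use fresh medium and a well-rinsed flask.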